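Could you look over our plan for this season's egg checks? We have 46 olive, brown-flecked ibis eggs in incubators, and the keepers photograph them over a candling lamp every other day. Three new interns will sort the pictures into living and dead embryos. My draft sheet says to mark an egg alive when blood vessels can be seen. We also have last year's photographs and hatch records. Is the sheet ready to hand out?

Your draft would put living embryos on the dead list. Pigment and flecks can hide vessels, and blood rings may not show either. Use the edge of the air cell, which stays crisp in life and blurs as dead contents break down.

1. Photograph both ends, and give the interns age-matched references of known status.
2. Tell them: "At the blunt end, find the bright air space. A sharp, smooth border means alive, and a blurred one means not alive. Mark poor pictures unreadable. Missing vessels do not indicate death."
3. For doubtful eggs, a uniformly dark, distinctly edged shadow at the pointed end supports life.
4. Treat early blur as inconclusive, since ibis borders sharpen over Days 7–12. Infertile eggs also look blurred, but their earlier pictures lack a growing shadow.
5. Pilot the sheet blind on last year's pictures, excluding the references. Check each intern on living and dead eggs separately.

Evidence for this cue is limited, and novices often disagree, so have an experienced keeper candle any egg again before it is discarded.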